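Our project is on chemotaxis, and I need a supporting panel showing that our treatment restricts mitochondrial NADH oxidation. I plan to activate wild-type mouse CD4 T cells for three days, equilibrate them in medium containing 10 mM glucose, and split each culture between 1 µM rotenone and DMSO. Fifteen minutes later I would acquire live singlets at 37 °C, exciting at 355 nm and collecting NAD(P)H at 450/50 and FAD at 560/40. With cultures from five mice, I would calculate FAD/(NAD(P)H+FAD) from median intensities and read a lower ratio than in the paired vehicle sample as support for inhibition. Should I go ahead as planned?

Let's start with the expected direction. Rotenone blocks complex I, so matrix NADH accumulates and brightens, while flavoproteins in equilibrium with that pool become reduced and dim. Both changes lower our ratio, and fifteen minutes at 1 µM is ample for them to develop.

Could glycolysis hide the response? Day-three T cells in 10 mM glucose are highly glycolytic, but they also respire actively, and lactate production does not readily clear matrix NADH. The glucose mostly helps us by sustaining ATP and viability. NADPH adds background that may shrink the fractional change, but is unlikely to reverse it.

The strongest objection is optical. Flavins do absorb at 355 nm, but the broad NAD(P)H emission extends into 560/40, so our FAD channel is mixed and could even brighten with rotenone. If we write that channel as flavin plus a fixed fraction of the 450 signal, then dividing by the 450 signal gives the true flavin-to-NAD(P)H ratio plus a constant. Our index rises and falls with that quotient, so spillover compresses the change while preserving its sign. That would matter for an absolute redox measurement, but we only need a paired direction.

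Could we get a lower ratio without inhibition? Rotenone absorbs mainly at shorter wavelengths and is an implausible source of appreciable blue fluorescence at this dose. Fifteen minutes leaves little time for changes in cell size or mitochondrial mass, live singlet gating removes dead cells and aggregates, and splitting each culture controls for activation and mouse differences. Compensatory glycolysis might add some cytosolic NADH, but that would itself follow from the respiratory block.

With an established complex I inhibitor and five paired cultures, there is little risk that a consistently lower ratio would mislead us in a supporting panel. We should go ahead as planned.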